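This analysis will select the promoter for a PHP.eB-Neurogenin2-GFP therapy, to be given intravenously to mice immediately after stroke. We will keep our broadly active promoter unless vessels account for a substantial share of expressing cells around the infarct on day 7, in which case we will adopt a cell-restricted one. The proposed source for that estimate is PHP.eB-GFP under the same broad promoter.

Base the choice on Neurogenin2-GFP itself. In this setting, approximately half of reporter-labeled cells are endothelial, versus approximately 1% with NeuroD1-GFP, and Neurogenin2 could diverge too.

Each vector will go to about three stroke mice at the intended dose, route and time, alongside healthy reporter controls. On day 7, we will score GFP with CD31, NeuN and Neurogenin2 in matched peri-infarct fields. Dim vessels can still contain cargo RNA, so we will also assay endothelium isolated irrespective of GFP. We will switch promoters only if the Neurogenin2 group shows substantial endothelial expression.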